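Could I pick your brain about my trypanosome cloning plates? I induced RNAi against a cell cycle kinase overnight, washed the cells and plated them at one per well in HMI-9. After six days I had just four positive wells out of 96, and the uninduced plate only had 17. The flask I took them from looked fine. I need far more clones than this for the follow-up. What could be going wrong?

You probably have two problems: poor plating efficiency, plus a lasting effect of the knockdown. One cell per well should give about 61 positive wells if every cell grows. Your counts imply roughly 20% efficiency without induction and 4% with it, so fix the control first.

These are the likeliest causes of the poor baseline:

- The cells were stressed. Use a culture below 1 × 10⁶/ml, spin at about 1,000 g for 10 minutes, and plate promptly in warm, gassed medium.
- The medium is marginal. Single cells are much fussier than a flask, particularly about oxidised cysteine and serum batch. Use fresh HMI-9 with 15 to 20% proven, tetracycline-free serum, and omit selection drugs while cloning.
- You plated fewer cells than intended. Count motile cells after washing, then dilute in well-mixed tenfold steps to 5 cells/ml for 200 µl wells.
- You scored too early. Keep these plates humidified and look again on days 10 to 12, especially the induced one.

The further drop after induction is plausibly real, since cells that fail a division can swim for days without ever forming a clone. DAPI staining for abnormal nucleus and kinetoplast numbers would support that. Wash three times to remove the inducer, and try a four to eight hour pulse if the experiment allows. Excess inducer may also prolong the knockdown, so titrate doxycycline around 0.3 ng/ml and use the lowest dose that fully arrests your line.

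For the quickest diagnosis, plate uninduced cells, washed and unwashed, in old and fresh medium, using half a plate each. Improvement without washing implicates handling, while improvement in fresh medium implicates the old bottle. If all four are poor, try another serum batch.

If you simply need clones of the line, clone uninduced and induce afterwards. If you need survivors of the knockdown, plate five plates at five cells per well. At your present efficiency, that should give about 90 positives, roughly 90% of them clonal. Reduce the density if survival improves, and retest each clone for knockdown, because this procedure enriches for RNAi escape mutants.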